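A pull-down assay is meant to tell biologists how much of a signalling protein, such as Rho, is switched on. It collects the active protein from broken cells. In vessel linings, though, the regulator DLC1 can silence Rho at the bottom membrane without denting that total. The effect appears when a microscope isolates that membrane. Measurements that lump responsive and unresponsive parts together make large, specific effects look slight, whatever the parts are.

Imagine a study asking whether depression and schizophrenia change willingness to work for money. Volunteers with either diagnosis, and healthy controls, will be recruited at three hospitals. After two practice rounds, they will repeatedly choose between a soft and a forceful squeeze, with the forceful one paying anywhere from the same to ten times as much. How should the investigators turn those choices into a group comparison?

A diagnostic group is like the broken cell, and its members are the separate pools. Some people choose the forceful squeeze every time, for reasons nobody knows. They can account for roughly one patient in four, about three times their share of controls. Averaged in, they make patients appear to work harder for trivial pay, while disguising the other patients' reduced effort for good pay. Even models that allow for individual differences may handle so distinct a subgroup badly.

Because laboratories report mixed results, the investigators should find out whether it happens in their volunteers. They should graph each person's choices against pay, count the always-hard responders in every group, and run one prespecified model twice, with and without them. Removing people for their answers shifts the averages by itself, so the paper should give both comparisons and the counts, and say which comparison was primary.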